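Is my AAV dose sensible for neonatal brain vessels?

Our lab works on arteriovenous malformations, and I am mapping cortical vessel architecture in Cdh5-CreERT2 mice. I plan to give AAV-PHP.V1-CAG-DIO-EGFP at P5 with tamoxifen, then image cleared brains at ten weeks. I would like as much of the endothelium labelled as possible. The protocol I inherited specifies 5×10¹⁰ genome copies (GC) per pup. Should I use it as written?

Best answer: The number of cells an AAV reaches rises with dose, so the right amount depends on whether you need rare events or broad coverage.

Ordinary delivery doses cause trouble when rare transduced cells can each seed a lesion. With Cre-dependent KRAS(G12D) in your capsid, mouse line and age group, even 1×10⁹ GC means around 60 malformations and reduced survival. Anyone wanting a couple of lesions in an adult has to come down to about 3×10⁷ GC.

Your vector carries only EGFP, which does not initiate these lesions, and your goal is extensive labelling. That is exactly what conventional doses are for, so use the protocol as written. Dropping to tens of millions of copies would leave most vessels dark.

For a 10 µL injection, prepare 5×10¹² GC/mL, deliver it under anaesthesia, and give tamoxifen on your normal schedule. Include a Cre-negative littermate to check for leaky expression. In the first brains, compare EGFP with an endothelial stain such as CD31 to confirm that coverage at ten weeks is sufficient for tracing.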